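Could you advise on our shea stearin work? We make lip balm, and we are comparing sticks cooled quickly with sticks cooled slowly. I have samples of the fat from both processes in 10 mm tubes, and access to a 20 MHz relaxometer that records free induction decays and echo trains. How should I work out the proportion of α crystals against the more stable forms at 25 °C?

Record the FID and CPMG train as one decay, because an FID fit with a single term per phase can mislabel stable crystals as α. Use non-negative least squares on fixed curves. Restrict α to exp[−½(t/T)²] with T of 11–13 µs. Give β/β′ both damped sincs (0.145–0.190 rad/µs, with damping calibrated on well-tempered fat) and exponentials of 17–45 µs. Include semisolid (50 µs–2 ms) and liquid (2 ms–1.2 s) exponentials, then compare each class's share of the total amplitude. These ranges come from cocoa butter, so verify your approximate shea fractions by diffraction.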